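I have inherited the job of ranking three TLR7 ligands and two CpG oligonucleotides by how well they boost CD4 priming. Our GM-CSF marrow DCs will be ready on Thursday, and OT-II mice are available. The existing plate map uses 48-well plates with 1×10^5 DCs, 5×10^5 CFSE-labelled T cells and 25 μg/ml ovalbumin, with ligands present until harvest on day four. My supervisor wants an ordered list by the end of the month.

What would that plate actually measure? These DCs prime well unaided, and my ligands will make them secrete nitric oxide and prostaglandin E2. I could easily get five flat responses.

An NO synthase inhibitor won't be enough, because the prostaglandin would still hold the cells back. I need to cross 40 μM L-NMMA with 10 μM indomethacin from the start, giving neither, each alone and both. Vehicle and every ligand get all four, with and without ovalbumin. I'll also run 0.1 μM peptide without drugs, to separate ligands that all wipe out the protein response.

My score will be live divided cells with ligand and antigen, divided by those with antigen alone in the matching arm. The double block estimates stimulation. The drug-free score, CD4 death, Griess nitrite and a PGE2 ELISA describe suppression.

I mustn't simply sort by the rescued score. A ligand that suppresses less and induces less of both mediators may be better in animals, although support for that is slim. My list stays provisional until we measure expansion in mice at about day eleven.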